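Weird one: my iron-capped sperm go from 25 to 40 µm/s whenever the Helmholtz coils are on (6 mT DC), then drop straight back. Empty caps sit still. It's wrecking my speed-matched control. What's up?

My best bet is that aligning the caps really does make them swim faster, and your 1.6-fold jump is about what I'd expect. A uniform field exerts torque on the iron, holding the cap on one heading and restraining yaw, and the sperm travels further per beat at the same frequency. Reduced wobble alone adds little speed, so the tail is probably changing its waveform in response to how the head is held. Your tracker may add to the effect by underestimating wobbly or tilted paths. Stationary empty caps argue against magnetic pulling or bulk flow, provided they aren't stuck to the glass.

The other candidate is coil heating, since sperm speed is sensitive to temperature, especially if you start well below 37 °C. However, that should build and fade over tens of seconds to minutes, so your immediate drop fits it poorly.

The quickest test is to film capped and uncapped sperm together at 100 fps or more (about 500 for tail shape) while switching the field every 20 seconds. If only the capped cells speed up, within a second or so, it's alignment. Expect little change in beat frequency and perhaps only slightly less head wobble. If the uncapped cells also accelerate and beat faster, it's heat, which a fine thermocouple in the chamber will confirm. If that's ambiguous, reverse one coil at the same current, giving the same heating with almost no field at the centre. Stay near the centre, because this also creates a gradient.

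If it's alignment, do your speed matching with the field on, using identically capped controls at the same 6 mT. For an unguided control, keep the field on but make its direction unrelated to the target. If the control must be nonmagnetic, select swimmers that match the field-on speed, bearing in mind that their paths, and probably their beats, will still differ. A sweep from 1 to 6 mT may also reveal a field that steers adequately with less speed change. Look towards the low end, since the gain has largely levelled off by 5 mT.

If it's heat, hold the chamber at 37 °C with feedback, separate the coils thermally from the stage, and let everything equilibrate before recording.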